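Why might the healthiest colony be the wrong one? When a yeast editing plasmid contains the same promoter twice, vigorous colonies are often unedited. Recombination probably rids them of the burdensome editing genes while preserving the selectable marker. More generally, passing selection does not prove that cells retain their cargo, and growth rewards those that don't.

Exercise.

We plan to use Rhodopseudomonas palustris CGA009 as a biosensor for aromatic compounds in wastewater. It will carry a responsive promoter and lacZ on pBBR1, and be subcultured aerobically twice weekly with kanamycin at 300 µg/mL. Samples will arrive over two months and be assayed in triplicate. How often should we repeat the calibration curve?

Solution. The sensor plasmid is the burden, and subculturing gives cells without it repeated chances to spread. If their share grows after calibration, polluted water will read too clean. No interval can be justified until maintenance is known. The yeast remedy of picking small colonies does not carry over, because the weakness here is probably an antibiotic that lets sensitive cells survive.

Rebuild the sensor for gentamicin at 300 µg/mL, the default in this strain. Kanamycin is adequate for pBBR1 with the red reporter mRFP, but lacZ cargo or an RSF1010 origin takes it below one plasmid per chromosome. Measure how soon wild type stops growing in the assay medium, and look for survivors for ten days after plating without drug. Next, follow the actual sensor through subcultures by qPCR, dividing marker copies by dxs copies. Set the calibration interval within the period over which that ratio stays steady and above one, and the response matches a freshly revived stock.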